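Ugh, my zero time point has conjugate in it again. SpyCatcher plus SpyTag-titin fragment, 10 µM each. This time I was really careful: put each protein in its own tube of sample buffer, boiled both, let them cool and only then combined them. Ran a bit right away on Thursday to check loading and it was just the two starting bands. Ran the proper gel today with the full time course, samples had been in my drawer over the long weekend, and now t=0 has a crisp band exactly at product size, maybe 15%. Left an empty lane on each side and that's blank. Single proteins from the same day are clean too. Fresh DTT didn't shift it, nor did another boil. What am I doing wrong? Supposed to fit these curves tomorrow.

Your pipetting is fine. The proteins almost certainly coupled in the drawer, since SpyCatcher can regain activity in cooled sample buffer, possibly by refolding. That explains Thursday's clean lane, and the isopeptide bond survives both DTT and boiling.

Unfortunately, the other time points probably crept up too, by differing amounts, so subtracting 15% won't give trustworthy rates.

I'd repeat the time course today or tomorrow morning. Have the gel ready and stagger the starts so that all the reactions finish together, then boil and load immediately. Keep the zero's partners separate until loading. If samples must wait, try a 20-fold excess of free SpyTag peptide in the stop buffer to mop up SpyCatcher, then boil and hold on dry ice. That isn't proven, so check that a zero mixed at the start stays clean and a held early point matches a fresh one. If you can't repeat in time, show the points as upper bounds and hold off on quoting rates.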